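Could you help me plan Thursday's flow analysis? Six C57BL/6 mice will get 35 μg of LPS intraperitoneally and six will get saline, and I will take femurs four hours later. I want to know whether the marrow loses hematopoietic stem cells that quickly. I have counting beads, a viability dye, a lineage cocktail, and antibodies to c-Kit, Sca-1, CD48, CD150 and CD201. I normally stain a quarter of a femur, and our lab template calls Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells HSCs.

Change the template first: put Sca-1 in and take CD201 out of the HSC definition. CD201 looks attractive because inflammation can induce Sca-1 on progenitors, but HSCs sharply lower their CD201 within four hours of LPS. Your template would score those cells as missing. Requiring both markers has the same fault. At your dose and time, expect the conventional Sca-1 count to hold roughly steady.

1. Stain a quarter of each femur's marrow with the whole panel, including CD201. Prepare a CD201 fluorescence-minus-one (FMO) tube too.
2. Add a known number of beads after the last wash.
3. With identical gates for both groups, select live singlets, Lin⁻ cells, c-Kit⁺ Sca-1⁺ cells, and finally CD48⁻ CD150⁺ cells. These are your HSCs.
4. Calculate HSCs per femur as (HSC events ÷ bead events) × beads added ÷ 0.25.
5. Inside that gate, place the CD201 boundary using the FMO. Report percent positive, intensity, and the positive and negative counts as outcomes of their own.
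6. Set the subsets beside the total. If positives fall, negatives rise and the total holds, that points to a change of phenotype.
7. Overlay Sca-1 and c-Kit for saline and LPS mice. If they shift and the total also moves, recount with and without the Sca-1 requirement to look for progenitors entering the gate.

If you can spare the animals, add a 24-hour group, by which time CD201⁺ cells should be returning. Don't dismiss the negative cells as contaminants, since even in resting mice they can produce several lineages and regenerate both subsets.

Support for the conventional gate's stability is thin and limited to this strain, dose and time, so keep step 7 and pilot a time course if you alter the conditions. Describe your result as phenotypic HSC numbers. A claim about functional numbers would need transplantation.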